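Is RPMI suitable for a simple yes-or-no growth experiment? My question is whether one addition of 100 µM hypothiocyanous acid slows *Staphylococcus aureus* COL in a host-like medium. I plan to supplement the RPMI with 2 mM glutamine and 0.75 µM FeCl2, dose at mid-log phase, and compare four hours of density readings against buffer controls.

Yes, it is. RPMI causes trouble when an experiment depends on producing a stall, for instance to collect RNA from arrested cells. COL shows no notable delay there at up to 250 µM, while about 135–250 µM stops it for an hour or two in LB.

You are asking what a fixed addition does in host-like medium, so unchanged growth, which is what I would expect, is a valid answer. Moving to LB would answer a different question.

Make the oxidant fresh, filter out the lactoperoxidase, and establish the concentration by bleaching of 2-nitro-5-thiobenzoate so that you know you really added 100 µM. Split three independent cultures, give each pair oxidant or the same volume of buffer, and compare delay and growth rate within pairs.

Phrase your conclusion in terms of the added dose and this medium. Matching curves would not demonstrate resistance, and they would not exclude changes in gene expression. Run it in RPMI as you planned.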